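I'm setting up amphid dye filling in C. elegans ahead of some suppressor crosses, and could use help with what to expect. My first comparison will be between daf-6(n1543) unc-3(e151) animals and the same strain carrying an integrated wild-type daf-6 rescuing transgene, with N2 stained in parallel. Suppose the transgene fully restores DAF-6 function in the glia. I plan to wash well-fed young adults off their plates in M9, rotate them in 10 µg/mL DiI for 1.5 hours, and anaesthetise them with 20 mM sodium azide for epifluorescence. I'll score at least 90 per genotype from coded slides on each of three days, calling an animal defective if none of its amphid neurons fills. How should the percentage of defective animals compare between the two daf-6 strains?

Let's follow the dye. DiI reaches the amphid neurons through a channel formed by the sheath and socket glia, where their ciliated endings meet the outside. Without DAF-6, that channel fails to form properly and the endings are shut off from the dye. Restoring DAF-6 in the glia during development restores access, and an integrated transgene avoids the mosaic loss we would get with an extrachromosomal array.

We should consider whether unc-3 could affect filling on its own. It encodes a transcription factor that acts in ASI, one of the dye-filling neurons, as well as in motor neurons. But six pairs of amphid neurons normally take up DiI, and we call an animal defective only if none fills. The marker would have to abolish uptake in all of them to alter our score, and a change in ASI would not do that. Both daf-6 strains also carry the same marker, and poor locomotion hardly matters when the animals are rotating in dye.

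The staining conditions are ordinary, and azide comes after uptake, so it should simply hold the animals still. N2 will show whether each day's staining worked.

We should expect nearly all daf-6 unc-3 animals to be defective, roughly 90 to 100%, with perhaps an occasional animal filling a neuron or one amphid. The fully rescued strain should be close to N2, at roughly 0 to 5% defective. That gap should be obvious on each day and gives us a good baseline for the suppressor crosses.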